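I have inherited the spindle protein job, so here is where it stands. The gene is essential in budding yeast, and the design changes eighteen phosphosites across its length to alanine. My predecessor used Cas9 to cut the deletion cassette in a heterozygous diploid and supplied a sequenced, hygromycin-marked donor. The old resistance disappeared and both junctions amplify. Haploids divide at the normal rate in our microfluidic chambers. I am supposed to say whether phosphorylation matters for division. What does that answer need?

Above all, it needs the genotype of the cells we filmed. Cas9 directs the break, but the intact homolog is still available as a repair template. The marker could arrive while some alanines are lost, and that would push the result toward normal division. I have no reliable frequency for this, so I must look directly.

First, I will amplify the entire gene from haploid genomic DNA, using several independent transformants, and read all eighteen positions. Sites near donor ends or distant from the marker deserve particular attention. Mixed peaks would suggest an additional wild-type copy.

Second, I will look for four viable spores per tetrad and 2:2 marker segregation. If resistant spores are missing, I will sequence the integrated allele in their parent, which might be the true, lethal mutant.

Third, each strain gets named for what it contains. A restored site is untested, and its restoration does not prove that it matters.

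Fourth, if losses keep happening, I will introduce the full allele under its native promoter on a centromeric plasmid, sporulate, and collect haploids with both plasmid and deletion. I will verify the allele again. Since copy number varies, the control must be the wild-type gene on the same vector.

Fifth, I will check that phosphorylation dropped. For at least three independent samples, I will divide the shifted immunoblot signal by the protein's total signal, then divide that fraction by the wild-type fraction from the same gel. This is only a proxy, and some shift may remain.

Sixth, I will examine anaphase timing, protein localization and backgrounds lacking parallel pathways for subtler defects.

If a verified strain still divides normally, I can say that phosphorylation at the confirmed sites is unnecessary under these conditions. Unmapped sites remain an open question.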